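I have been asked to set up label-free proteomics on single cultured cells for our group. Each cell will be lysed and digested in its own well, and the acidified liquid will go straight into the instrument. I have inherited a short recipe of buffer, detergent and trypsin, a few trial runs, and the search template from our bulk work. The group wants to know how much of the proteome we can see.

A quick count from those runs would understate our reach, because peptides with oxidized or disulfide-bonded cysteines go unrecognized. Recovering them could add something like a sixth to the precursor count and several percent to the proteins.

I don't want the losses and side reactions of full bulk chemistry, but I only need its reduction half. DTT can go in with the enzymes, and acid will protect the thiols afterward. I would alkylate only if the peptides were going back to neutral or basic pH.

I'll begin with 1 µL per cell of fresh 100 mM TEAB, pH 8.5, containing 1 mM DTT and just 0.01% DDM. Using 1.5 ng/µL Lys-C alongside 3 ng/µL trypsin should leave fewer sites uncut. After two covered hours at 50 °C, I'll add 3 µL of 0.5% TFA and refrigerate. That bulk template probably fixes carbamidomethylation, which I must remove.

Experience elsewhere is mixed, so my first plate will compare 0, 0.5, 1 and 2 mM DTT, with matched cell sizes, shuffled injections and match-between-runs off.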